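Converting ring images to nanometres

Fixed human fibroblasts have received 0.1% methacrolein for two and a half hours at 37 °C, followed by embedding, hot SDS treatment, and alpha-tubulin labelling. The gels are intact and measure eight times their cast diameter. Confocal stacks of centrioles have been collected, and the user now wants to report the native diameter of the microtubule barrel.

Prepare fresh coverslips with the methacrolein incubation cut to 7–10 minutes before reporting any diameter. Retain 0.1% and 37 °C, take the solution off on time, and wash in PBS for five minutes, two or three times, before adding monomers.

The likely problem with the existing samples is overfixation. Hours of anchoring allow the gel to swell normally while centrioles enlarge only about five times. Dividing by eight can therefore remove around 40% of their true width. Do not substitute five as a correction factor, because the response between 20 minutes and three hours is poorly mapped.

To verify the repeat, select about 20 barrels viewed down their axis and measure each at the same height. Divide the average by a native alpha-tubulin diameter obtained independently. The quotient should agree with the gel factor, and the staining should be continuous.

If a mismatch persists, bracket the incubation at 3, 7, 10, and 20 minutes, as underexposure also narrows the rings. Adjust denaturation afterwards, judging success by agreement with the gel.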